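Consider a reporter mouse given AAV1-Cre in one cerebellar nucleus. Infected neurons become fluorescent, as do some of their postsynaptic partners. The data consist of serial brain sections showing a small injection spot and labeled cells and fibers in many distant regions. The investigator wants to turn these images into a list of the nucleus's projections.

Assigning every labeled region to the cerebellum can add connections that belong to the parabrachial nucleus.

Labeling marks the targets of all infected neurons. Injected fluid favors white matter, and the outgoing superior cerebellar peduncle is surrounded by parabrachial cells. Thus the observed map can equal cerebellar targets plus parabrachial targets, even with a small spot. Minimal Cre gives full reporter expression, so reporter brightness cannot separate these sets. The anatomy is shared among mice, so replication cannot either.

The second source must therefore be examined directly. Using GFP-tagged Cre, image the complete ipsilateral parabrachial nucleus, injection core, and ventrolateral thalamus under matched conditions. Synaptic transfer delivers little virus, so core-like nuclear GFP suggests direct infection. Discard brains with substantial infection or strongly labeled parabrachial outputs, and note traces in the others. Small dorsal injections should reduce leakage while sacrificing some coverage.

It follows that established targets stand, whereas reuniens and amygdala require independent confirmation, such as retrograde tracing. The peduncular route is inferred from few observations, so inspect it in your own sections.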